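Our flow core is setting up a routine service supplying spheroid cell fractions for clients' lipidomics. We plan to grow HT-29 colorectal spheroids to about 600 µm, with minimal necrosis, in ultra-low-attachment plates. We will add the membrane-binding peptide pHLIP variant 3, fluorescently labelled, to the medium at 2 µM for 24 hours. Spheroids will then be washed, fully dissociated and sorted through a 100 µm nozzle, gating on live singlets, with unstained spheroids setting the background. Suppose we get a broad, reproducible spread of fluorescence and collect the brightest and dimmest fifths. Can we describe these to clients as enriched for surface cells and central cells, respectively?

Your labels assume that brightness falls with depth, as it does for a dye applied briefly enough to reach only the outer layers. But pHLIP also responds to its environment. It associates loosely with membranes at neutral pH and inserts across them when its acidic residues become protonated. A 600 µm HT-29 spheroid is large enough to accumulate acid in its interior, even with little necrosis, while its surface sits in buffered medium. The chemistry therefore favours labelling central cells.

Could poor penetration outweigh that? For a peptide of a few kilodaltons, assuming an effective diffusion coefficient of around 10 µm² per second, the characteristic time to cover a 300 µm radius is a few hours at most. Membrane binding will slow this by an amount I can only guess, but 24 hours with a large reservoir of peptide gives it considerable opportunity to reach the centre. Surface cells may gain some signal through endocytosis, and washing and dissociation at neutral pH may release some inserted peptide. These effects could flatten or complicate the profile, but they give you no assurance that it will run from bright outside to dim inside.

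Your controls cannot settle the direction. Live singlet gating removes dead cells and doublets, unstained spheroids define autofluorescence, and the nozzle is suitable for these cells. A broad, reproducible spread would appear whichever way the gradient ran. Because hypoxia and acidity alter lipid metabolism, clients could receive convincing differences and assign them to the wrong compartment.

You should not use those descriptions, because there is a substantial risk that they are reversed, with the brightest fifth enriched for acidic interior cells. Before launching, give pHLIP-labelled spheroids a brief Hoechst pulse, confirm in sections that it marks only the rim, and run matched spheroids through your full dissociation and sort. Name the fractions according to where the Hoechst-bright cells fall, and until then call them pHLIP-high and pHLIP-low.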